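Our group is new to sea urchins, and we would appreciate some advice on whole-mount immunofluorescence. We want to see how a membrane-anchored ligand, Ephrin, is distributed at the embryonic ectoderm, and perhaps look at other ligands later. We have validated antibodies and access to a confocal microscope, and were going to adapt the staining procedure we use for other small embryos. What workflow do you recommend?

Build your workflow around a 20-minute fixation in PEM, which protects the cytoskeleton. Ephrin signal lies mainly on cytonemes, very thin outgrowths from the underside of the ectoderm. They disappear in methanol and in everyday seawater or buffered formaldehyde, leaving believable cell-body staining that underestimates the ligand's range.

1. Freshly combine 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde (final concentrations, pH 6.8).
2. Pipette the seawater off live embryos to limit calcium carryover.
3. Give them 20 minutes at room temperature in at least 20 volumes of fixative.
4. Wash carefully with PBS, block, and apply your antibodies and phalloidin.
5. Image the ectoderm from the side, locating its base by DIC and capturing at least 15 µm of blastocoel.
6. Look for strands containing both actin and Ephrin, using ventral strands as your Ephrin-negative control.

The quantities are starting points, so confirm with phalloidin alone that long strands survive before committing antibody. The advantage has been seen only qualitatively, for one ligand in one species, so compare fixatives again for each new target.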